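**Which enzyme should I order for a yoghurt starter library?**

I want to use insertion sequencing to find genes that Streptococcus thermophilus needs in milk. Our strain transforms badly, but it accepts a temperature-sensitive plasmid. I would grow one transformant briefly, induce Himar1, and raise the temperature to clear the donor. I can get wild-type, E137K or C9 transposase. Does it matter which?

Try C9 first. Aim for the highest activity your strain can carry for the whole job, and yours is a short job. Choosing weaker enzymes or extra repression by default could cost insertions.

Getting colonies does not establish stability, though, because leaky transposition can erode a culture before induction. Grow transformants beside empty vector, under selection at the permissive temperature, for at least your production period. If C9 transformants fail or dwindle, switch to E137K with promoter plus riboswitch control. That combination persists and transposes in Chlamydia, but would need checking in your starter.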